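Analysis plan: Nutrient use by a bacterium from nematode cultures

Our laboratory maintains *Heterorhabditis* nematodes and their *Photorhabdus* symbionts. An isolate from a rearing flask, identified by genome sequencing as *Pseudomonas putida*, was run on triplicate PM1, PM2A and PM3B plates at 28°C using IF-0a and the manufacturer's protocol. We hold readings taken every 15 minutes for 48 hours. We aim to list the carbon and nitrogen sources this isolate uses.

The organism on these plates is *Pseudomonas putida*, so the standard preparation stands. The choice of fluid becomes a concern when profiling *Photorhabdus* itself, which IF-0a reportedly inhibits and whose tested strains cannot use inorganic nitrogen. That work calls for ammonium-free M9 with Casamino Acids or mannose. Sharing a flask gives no reason to extend it to another genus, and we will analyze the existing readings as usual.

1. We will plot all curves and inspect them for reading artifacts and disagreement between replicates.
2. As routine quality checks, we will examine the negative controls, glucose on PM1 and ammonia on PM3B. This species normally uses both substrates.
3. For each well, we will calculate the area under the curve and subtract the area for that plate's negative control.
4. We will score a substrate as positive when its curves consistently exceed the control in all three replicates, and mark mixed responses as unresolved.

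The remaining wells will be reported as negative under these conditions. Positive calls will describe respiration, since growth was not measured.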